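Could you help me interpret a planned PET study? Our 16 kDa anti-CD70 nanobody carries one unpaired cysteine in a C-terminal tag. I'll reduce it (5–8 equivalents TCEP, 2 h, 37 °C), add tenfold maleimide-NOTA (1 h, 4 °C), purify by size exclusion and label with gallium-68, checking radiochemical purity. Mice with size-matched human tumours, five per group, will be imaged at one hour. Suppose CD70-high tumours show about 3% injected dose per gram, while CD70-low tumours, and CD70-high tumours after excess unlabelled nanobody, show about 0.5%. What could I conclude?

A nanobody binds through a single compact domain, and a C-terminal cysteine puts the chelator well away from its binding loops. TCEP frees that cysteine, while the buried structural disulfide usually survives mild reduction. At 16 kDa, unbound tracer clears quickly through the kidneys, so by one hour the tumour signal mainly reflects what has been retained, which suits gallium-68's 68-minute half-life.

Leftover TCEP can consume maleimide, but even one-for-one loss would leave roughly two to five equivalents of your tenfold excess. Poor conjugation would show up as poor labelling before you injected anything, and it could not create uptake that depends on CD70.

You could therefore conclude that the tracer binds CD70 specifically in vivo and distinguishes high- from low-expressing tumours at one hour. The two comparisons support each other. Different tumour lines might differ in perfusion or leakiness, but blocking reduces uptake in the same CD70-high tumour type to the same 0.5%, so delivery alone cannot explain the difference. The contrast is sixfold, and about 2.5% injected dose per gram, roughly 80% of the signal, is saturable binding. Matching tumour sizes keeps partial-volume losses comparable.

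Report individual values and confidence intervals; five mice per group should resolve a difference this large with ordinary variability. Expect bright kidneys and bladder as the normal route of clearance.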